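Can a preparation give a specimen its shape? In some Alzheimer's model mice, brain plaques look hazy after paraformaldehyde fixation and formic acid treatment, but solid when Bouin's fixative is used. Possibly the first fixative holds them too weakly to withstand processing.

Russian sturgeon sperm stained with the Diff-Quik kit have swollen heads, for unknown reasons, and treating every slide identically leaves them all too large. These cases need not share a mechanism. In each, a product of handling could pass for anatomy.

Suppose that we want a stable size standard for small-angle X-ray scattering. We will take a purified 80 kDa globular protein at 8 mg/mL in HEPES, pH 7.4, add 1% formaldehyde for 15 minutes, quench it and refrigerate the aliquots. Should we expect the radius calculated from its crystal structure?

That expectation assigns a native dimension to a processed object. Soft material can move while being set, and the new arrangement is then kept. Our protein stands where the plaque and sperm head stood, with its radius as the measured outline. Expect that radius to read high, because 1% formaldehyde can aggregate purified protein within ten minutes. Like the slides, all the aliquots could agree and be wrong. Prepare the standard as follows.

1. Reserve untreated protein.
2. Add freshly dissolved BS³ to 1 mM for 30 minutes. At 1-10 mM, this cross-linker leaves scattering essentially unchanged for up to an hour.
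3. Quench with 20-50 mM Tris, pH 8.
4. If formaldehyde must replace BS³, use 0.1% for 10-20 minutes and quench with 500 mM Tris, pH 8.
5. Subtract matched backgrounds, and reject any batch that scatters more than untreated protein at q below about 0.5 nm⁻¹.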